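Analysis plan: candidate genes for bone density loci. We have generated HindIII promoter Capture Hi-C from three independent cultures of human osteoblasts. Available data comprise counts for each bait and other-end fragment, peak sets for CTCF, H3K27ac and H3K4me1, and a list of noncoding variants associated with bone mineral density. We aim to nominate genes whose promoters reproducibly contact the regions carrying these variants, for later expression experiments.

A gene list built from identical fragment calls in all cultures would omit plausible targets. Sparse sampling often displaces a loop's peak by several fragments, even between good replicates. Exact agreement is below 10% for ChiCMaxima and approaches 50% for GOTHiC, but greater agreement need not mean better loops. The matching rule in step 4 is therefore central.

1. We will discard trans contacts, which are too sparse, and bait-to-bait contacts, which double capture inflates.
2. Using ChiCMaxima on each culture, we will smooth each bait's counts within 1.5 Mb by loess (span 0.05) and find maxima in sliding windows of 20 covered fragments. Window size is the most influential calling setting, so we will also try 50, which gives fewer, better-supported calls but favors short distances.
3. We will retain maxima whose smoothed signal exceeds the bait's geometric mean count, exp(mean(ln count)), over covered fragments in the same 30 kb distance bin.
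4. We will measure every call's distance to the nearest same-bait call in each other culture and set a tolerance from that distribution, starting at 20 kb. Retained calls must have support within it in all three cultures.
5. We will report exact and tolerant agreement as fractions of each culture's calls. Because results differ among laboratories, we will check this for CHiCAGO too, under identical rules.
6. We will overlay quantile-normalized, smoothed profiles to see whether unmatched calls occupy shared peaks. For each chromatin peak set, we will divide the fraction of called other ends overlapping a peak by that fraction among all mappable non-bait fragments, with and without tolerance. This enrichment is only indirect evidence of accuracy.
7. We will nominate genes whose supported contact regions contain variants, also consulting a joint CHiCAGO run, since each caller misses plausible loops.

Nominations will be regional, because 20 kb cannot isolate an enhancer. Local maxima carry no significance or strength score and their sensitivity is unknown, so a missing call will not exclude a gene.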